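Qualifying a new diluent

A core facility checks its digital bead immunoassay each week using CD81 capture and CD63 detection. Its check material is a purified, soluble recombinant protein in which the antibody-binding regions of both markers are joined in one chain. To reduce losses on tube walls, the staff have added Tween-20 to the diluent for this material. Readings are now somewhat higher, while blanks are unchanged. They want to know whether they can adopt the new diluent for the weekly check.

A detergent-related increase needs special interpretation when the two markers sit on vesicles. Concentrated Tween-20 probably divides their membranes into several pieces that each carry both proteins, so signal can rise without any added material. Such treatment can inflate vesicle counts and makes an unreliable negative control.

The facility's material has no membrane. Its two binding regions are covalently joined, and Tween-20 cannot divide one molecule into several detectable objects. An ordinary buffer qualification is therefore sufficient.

Prepare replicate dilution series from one stock in the old and new diluents, each with its own blank. Run them together and subtract the matching blank from each reading. Compare precision and dilution linearity, then measure independently prepared check samples against the curve in the same diluent. Calculate recovery as 100 × measured concentration/nominal concentration.

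If the results meet the facility's usual acceptance limits, adopt the diluent and establish a new expected range for the weekly check. The modest gain is consistent with reduced adsorption. This approval applies to the recombinant material only.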